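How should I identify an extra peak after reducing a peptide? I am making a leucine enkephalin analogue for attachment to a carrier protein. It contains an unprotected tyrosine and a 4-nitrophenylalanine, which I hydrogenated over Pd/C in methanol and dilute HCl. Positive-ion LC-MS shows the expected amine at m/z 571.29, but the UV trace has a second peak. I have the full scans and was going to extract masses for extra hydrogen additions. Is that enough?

Extract 605.25 as well. That is your amine plus 33.96, the change for replacing hydrogen with chlorine, and a search for added hydrogen would miss it.

Pd/C and hydrogen are known for removing aryl chlorine, yet nitro reduction in HCl buffer can leave a phenolic morphinan monochlorinated, probably on its phenol ring. The evidence is limited to one substrate, with no established mechanism. Tyrosine is less electron-rich than that ring, so let your own scans decide whether it applies.

Check whether 605.25 follows the extra UV peak and elutes apart from the target. Then look for 607.25 at the same retention time. One chlorine gives a partner roughly one-third as intense, or slightly more in a peptide this size. Stay in positive mode, because ordinary chloride adducts can mimic the pattern in negative mode.

If the pair is there, repeat the reduction with acetic acid replacing HCl, and avoid starting from a hydrochloride salt. Purify the existing batch before conjugation, since the chlorinated amine can couple too. If the pair is absent, consider hydroxylamine (+16) and over-reduction, and assign the peak from its spectrum.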